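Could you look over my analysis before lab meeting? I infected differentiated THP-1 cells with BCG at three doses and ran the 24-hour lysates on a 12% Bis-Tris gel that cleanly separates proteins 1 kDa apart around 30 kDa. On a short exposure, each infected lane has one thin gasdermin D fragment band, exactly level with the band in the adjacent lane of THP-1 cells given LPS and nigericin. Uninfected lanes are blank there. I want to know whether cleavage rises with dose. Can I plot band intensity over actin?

Yes, go ahead. Extra care is needed when mycobacteria-infected THP-1 cells give two fragments near 30 kDa, or a blur that could hide two, because only one matches the pore-forming fragment. Your well-resolved gel shows a single band aligned with the nigericin-induced product, so that problem is absent.

Use an unsaturated image, subtract local background, divide each band by its actin, and plot the values against dose across independent infections. Keep them as band/actin, since blank uninfected lanes give no usable denominator for fold change. Label the result as gasdermin D cleavage.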